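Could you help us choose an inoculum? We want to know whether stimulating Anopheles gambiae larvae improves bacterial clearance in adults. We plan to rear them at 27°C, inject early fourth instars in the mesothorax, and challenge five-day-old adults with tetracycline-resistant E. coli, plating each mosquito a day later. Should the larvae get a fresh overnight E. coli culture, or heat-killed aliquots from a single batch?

Think about how long the injection has to keep working. You treat one life stage and measure another, with a rebuilding of the body in between. If a response depends on continued provocation, anything the animal can dispose of early may leave no trace by the time you look.

Your dead cells are probably broken down in that interval, whereas living ones can travel into the adult. The aliquots would be tidier, but they could lead you to report that larval experience makes no difference when it does.

Use the fresh culture. In this mosquito, heat-killed E. coli gives adults about as little protection as a sterile wound, while live cells lower their loads by roughly 60–80%. Undegradable beads protect too, which points to persistence, although the evidence is narrow and that explanation is unproven.

Adjust a tetracycline-sensitive laboratory strain to an OD600 of about 5 in LB and inject 69 nL, plating each inoculum to confirm about 34,000 colony-forming units per larva. Plating the challenged adults on tetracycline will keep that strain out of your counts. Alongside, run untreated larvae and groups given sterile LB, heat-killed culture, or 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. Plate some unchallenged adults without antibiotic to see how much of the larval infection remains.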